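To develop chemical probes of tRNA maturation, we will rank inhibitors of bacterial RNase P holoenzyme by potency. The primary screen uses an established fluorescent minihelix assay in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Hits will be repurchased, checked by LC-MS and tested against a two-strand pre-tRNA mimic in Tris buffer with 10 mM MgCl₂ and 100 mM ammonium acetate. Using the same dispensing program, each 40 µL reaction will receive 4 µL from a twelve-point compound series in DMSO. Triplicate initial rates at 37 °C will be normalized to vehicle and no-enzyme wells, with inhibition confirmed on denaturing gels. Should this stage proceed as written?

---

What has to hold for this ranking to be useful? A slower rate must reflect a compound acting on a properly assembled enzyme and substrate. Could the compound be the wrong material? Repurchase and LC-MS make that unlikely. Could it merely quench the fluorophore? The gels would expose that. Could it work only on a minihelix in very high salt? The second assay tests exactly that.

What else travels between the assays? The solvent does. Adding 4 µL to make 40 µL gives 10% DMSO. That level is established for the minihelix, but the second buffer has a tenth of the magnesium and a quarter of the ammonium acetate. Its substrate also depends on two separate strands staying paired. DMSO weakens RNA pairing and folding, and lower salt leaves less stability to spare. Ten millimolar magnesium is still protective, so I can't assume failure. But nothing here shows that the mimic or the holoenzyme tolerates this mixture at 37 °C.

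Would the controls tell me? They would reveal a dead assay, but I could easily miss a weakened one. Vehicle and no-enzyme wells both contain the same DMSO, so normalization turns whatever activity remains into 100%. Denaturing gels show cleavage, but cannot show whether the strands were paired. Would every compound at least shift equally? Not necessarily. One that binds or further loosens marginally folded RNA could move up the ranking.

I think solvent interference is a real risk, though far from certain, so I would hold the potency runs for one short test. Titrate DMSO from zero to 10% with the mimic in its own buffer, comparing raw rates and no-enzyme fluorescence. If both hold steady, proceed as written. Otherwise, change the dispensing to deliver a constant DMSO level within the tolerated range.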